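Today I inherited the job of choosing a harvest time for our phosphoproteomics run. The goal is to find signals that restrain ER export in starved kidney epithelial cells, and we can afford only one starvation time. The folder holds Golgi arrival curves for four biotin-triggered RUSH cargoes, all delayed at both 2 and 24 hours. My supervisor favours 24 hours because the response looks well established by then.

Ordinarily I would trust four matching cargoes, but sluggish biotin uptake or unhooking could delay them all. Other readouts can recover during long starvation while RUSH stays late, so we might harvest after the restraint has lifted. I cannot assume either outcome here.

At both times, against fed controls, I will measure Golgi arrival of an aggregated mutant FKBP cargo freed by 50 µM SLF ligand. I will also measure initial brightening of new puncta of endogenously tagged ERGIC-53, which needs no trigger. We will harvest when both are slow alongside RUSH.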